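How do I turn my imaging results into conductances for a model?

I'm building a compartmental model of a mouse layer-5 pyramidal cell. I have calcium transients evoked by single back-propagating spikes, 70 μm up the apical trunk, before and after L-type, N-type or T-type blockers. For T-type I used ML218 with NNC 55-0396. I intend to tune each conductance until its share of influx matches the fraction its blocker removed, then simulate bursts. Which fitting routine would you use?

Each transient depends on both the available channels and the local spike that opens them, and a blocker can change both. Your fitting targets therefore matter more than your routine.

At this site, your T-type mixture lowers the spike, so its roughly one-third reduction probably includes lost entry through other subtypes. N-type block removes BK potassium channel activation, widening the spike and raising calcium. Your rule could then demand a negative conductance.

First, image voltage at 70 μm at 20 kHz, with identical drug delivery, in around 8–10 cells. Somatic recordings cannot substitute. Compare heights, then align peaks, subtract control from drug, and compare the next 2.5 ms with prestimulus noise.

If calcium rises or the spike widens within 0.5 ms, apply 1 μM iberiotoxin before the blocker and calculate 1 − both/iberiotoxin. Fit that value using the broadened spike. If the spike shrinks, leave that channel's share unresolved and try a chemically unrelated blocker. Use raw fractions only for selective drugs that leave the spike intact.

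Labs disagree on these effects, so verify them in your cells before simulating bursts.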